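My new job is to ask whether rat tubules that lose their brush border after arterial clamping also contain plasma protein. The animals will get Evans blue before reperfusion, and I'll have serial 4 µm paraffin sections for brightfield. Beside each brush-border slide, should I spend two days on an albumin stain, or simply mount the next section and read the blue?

The quicker route treats "no colour" as "no protein" in a very thin, heavily processed sample. Such preparation can leave a label undetectable even when the starting material was saturated with colour.

Escaped Evans blue can disappear from view in just these sections, possibly because of extraction or the short light path, though the evidence is only descriptive. I would class damaged tubules as protein-free and miss the association I'm looking for.

I'll spend the two days. Blue on these slides traces blood that entered after injection, whereas mapping leak takes albumin immunohistochemistry. I'll begin with primary at 1:1000 overnight at 4 °C, quench peroxidase, and check injured tissue without primary so that heme casts don't fool me. Each matched tubule counts as positive only for luminal or diffuse cytoplasmic staining.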